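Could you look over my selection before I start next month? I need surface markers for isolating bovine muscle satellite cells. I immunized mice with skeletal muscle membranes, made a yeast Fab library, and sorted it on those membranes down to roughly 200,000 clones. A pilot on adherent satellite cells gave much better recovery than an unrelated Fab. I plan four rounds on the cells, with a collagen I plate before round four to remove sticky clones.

Deplete on decellularized matrix made by your satellite cells before every selection, starting in round one. Muscle membranes can carry extracellular matrix, so matrix binders may outnumber surface binders. Your cultures also deposit matrix, so both groups beat the unrelated Fab, and collagen alone would probably miss most unwanted clones.

Rock the yeast on matrix for two hours at 4°C, then transfer unbound yeast to live cells. Calculate recovered over applied for each substrate, continuing until cell recovery far exceeds matrix recovery and your control. Supporting evidence is limited, so check final clones on both.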